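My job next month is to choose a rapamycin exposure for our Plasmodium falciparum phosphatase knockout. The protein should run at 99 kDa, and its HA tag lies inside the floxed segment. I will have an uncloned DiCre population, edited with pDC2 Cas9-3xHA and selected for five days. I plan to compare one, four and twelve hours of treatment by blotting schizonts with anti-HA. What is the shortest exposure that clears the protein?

What else in these cells has HA? Cas9 does, and it can still be expressed after selection. I should expect it at about 168 kDa and again at about 95 kDa, just beneath my phosphatase. If I draw one box around that region, the signal will level off above zero and I will keep lengthening a treatment that has already worked. A blank parent lane would give me no warning.

So I need schizonts from a line carrying the same Cas9 and no other HA. They go on the gel with the parent, the three exposures and matched DMSO samples. I'll leave the membrane uncut and make sure the Cas9 line shows its 168 kDa band. Each culture also gets an excision PCR.

My phosphatase is the band that is present with DMSO, lost on excision and absent from both control lines. If it merges with the lower Cas9 band, I'll try a longer run, then a phosphatase antibody.

I'll measure only the phosphatase, and pick the shortest exposure that removes it with excision confirmed.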